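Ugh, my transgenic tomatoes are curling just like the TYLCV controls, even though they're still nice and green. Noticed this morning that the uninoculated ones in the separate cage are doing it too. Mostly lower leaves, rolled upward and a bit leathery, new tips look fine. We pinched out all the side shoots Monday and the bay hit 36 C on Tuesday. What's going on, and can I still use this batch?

This sounds like physiological leaf roll, brought on by hard pruning followed by heat, and the batch is very probably usable. Green, leathery lower leaves rolling upward fit that well, as does seeing it in the uninoculated cage. TYLCV shows in the new growth, with small, cupped, yellow edged leaves and shortened internodes.

Keep the bay below about 30 C with shading or ventilation, water evenly, go easy on nitrogen and leave the side shoots for a week or so. After that, remove a few at a time, equally across groups. The rolled leaves may never flatten, so judge recovery by the new ones.

Photograph the plants today, note the pruning and heat dates, and score only young growth for yellowing, leaf size and stunting against uninoculated plants of the same line. Check that your susceptible controls have real tip symptoms, since some of their curling may be the same roll. Healthy tips alone don't prove resistance, so run TYLCV qPCR on young leaves at about three and four weeks after inoculation, including a few uninoculated plants.

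If tips in the separate cage start yellowing, check for whiteflies and test those plants straight away. I'd only restart if they come up positive or the susceptible controls fail to become infected.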